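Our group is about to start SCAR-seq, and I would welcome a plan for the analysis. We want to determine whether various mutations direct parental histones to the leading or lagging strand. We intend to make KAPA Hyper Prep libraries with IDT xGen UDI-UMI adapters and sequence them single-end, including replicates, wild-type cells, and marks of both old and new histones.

Above all, include a sample whose direction you already know. Use H4K20me2 in MCM2-2A mouse embryonic stem cells, where parental histones strongly favour the leading strand. The workflow you propose appears to report the complement of the nascent strand, which would interchange leading and lagging while leaving the profiles looking entirely plausible.

Your present controls would miss this. Replicates still agree after a global reversal, wild type stays symmetric, and old and new histones still oppose each other. Comparing a new mutant with fork direction won't help either, since you don't know which strand it should favour.

1. Give the control the same adapters, library preparation, sequencing and pipeline as your mutants.

2. With F and R as the signals mapping to the forward and reverse genomic strands, calculate (F − R)/(F + R). Add no sign correction.

3. Average around initiation zones. If the control is negative to the left and positive to the right, retain that formula.

4. If it is mirrored, first try multiplying by −1, which gives (R − F)/(R + F). Restrict this to the control and samples handled the same way.

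5. Make sure no other script flips the score again, and confirm that the final control plot has the leading pattern.

6. Repeat the check whenever you change adapters, kit or read layout.

Is this sure to work? You can rely on the control's direction, and on one sign change correcting a strand swap exactly. The flip remains something to try because the evidence for the inversion is limited, and the adapters are only a possible cause. Read choice, strand recovery or pipeline labelling could set the sign instead, and flipping unswapped data would reverse a correct conclusion. Plan on needing the flip, and let the control decide before you name either strand.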